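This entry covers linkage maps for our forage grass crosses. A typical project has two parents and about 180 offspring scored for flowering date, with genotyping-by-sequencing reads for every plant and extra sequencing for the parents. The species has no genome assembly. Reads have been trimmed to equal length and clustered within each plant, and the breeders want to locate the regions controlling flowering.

Merge loci across plants with a second ustacks run, because cstacks can silently lose most shared tags, especially deep ones.

1. Pool all consensus sequences as FASTQ, with constant high qualities and unique, plant-labelled names, so origins remain traceable.
2. Run `ustacks -m 1 -M 2 -N 4`, since each record is already a locus.
3. Keep tags found in half the plants, because mapping needs shared markers.
4. Collapse tags at least 98% identical by blastn, because separately retained alleles hide SNPs.
5. Align reads to the survivors, call genotypes, and build the map.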